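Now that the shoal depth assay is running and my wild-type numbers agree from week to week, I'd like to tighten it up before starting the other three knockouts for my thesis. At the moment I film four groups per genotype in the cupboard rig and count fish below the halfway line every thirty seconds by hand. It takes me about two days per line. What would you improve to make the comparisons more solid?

Before starting the other lines, I'd add an exposed condition. A cupboard can hide even strong bottom-dwelling, probably by providing shelter, and can bring out surface-dwelling in other mutants. How often this happens is unknown, but steady wild types can't rule it out, as they may behave alike in both settings. Keep the rig and timings, and also film every line uncovered on a table mid-room, matching tank and brightness. Use fresh shoals or counterbalance the order.

Then add more independent shoals, and automate the scoring to make that affordable. Fish in a group follow each other, so each shoal is one data point, and four per genotype will only reveal very large effects. Ten to twelve gives about 80% power for a difference of 1.2 to 1.3 standard deviations. Use your wild-type variation to check that this covers the smallest effect you care about.

Compare each knockout with its own wild-type siblings, ideally from at least three clutches, matching age, sex ratio, group size and rearing density. Allow two weeks after fin clipping. Run both genotypes each day in randomised order, within the same few hours, and have someone code the tanks and videos so you're blind. Use fresh system water at the same depth and temperature for every shoal, since stress cues can carry over.

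For scoring, you only need positions, so extract one frame per second, subtract a median background and find the fish with Analyze Particles in Fiji. A diffuse infrared backlight helps if contrast is poor and your camera can see it. Try idtracker.ai only if you need individual trajectories. Check the output against about ten videos you've already scored. Report mean height as a fraction of water depth and the proportion in each third, since a halfway count can miss surface-dwelling. If automation proves fiddly, counting from automatically exported stills will still save time.

Before starting, fix your primary measure, time window and exclusion rules. Analyse one value per shoal per setting, accounting for clutch and day, test the genotype by setting interaction, and apply a Holm correction across the lines. Also check body length and swimming, because a buoyancy or motor defect can look like a preference for the bottom.

Finally, tape down the tank and camera positions and film a few seconds of the tank with a ruler but no fish each session. That gives you a scale for any later reanalysis.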